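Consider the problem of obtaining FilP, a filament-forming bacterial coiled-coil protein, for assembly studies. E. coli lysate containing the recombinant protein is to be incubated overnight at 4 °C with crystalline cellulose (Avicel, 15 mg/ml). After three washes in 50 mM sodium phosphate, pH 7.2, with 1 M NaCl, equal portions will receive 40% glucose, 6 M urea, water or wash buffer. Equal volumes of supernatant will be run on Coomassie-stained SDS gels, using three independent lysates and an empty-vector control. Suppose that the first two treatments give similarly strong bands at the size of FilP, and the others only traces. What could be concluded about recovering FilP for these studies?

Let's follow FilP from the lysate. Some stays with the cell debris, some never binds, and some leaves in the washes. What remains has withstood 1 M salt, and neither water nor more buffer releases much. The empty-vector lane, if blank at that position, supports the band's identity.

Could we be spinning down filaments beside the cellulose, then leaving them suspended in dense, viscous glucose? Or could we be pipetting off cellulose fines, whose protein SDS then releases? Glucose at this concentration slows sedimentation roughly five- to tenfold, so some carryover is possible. But Avicel is coarse and much denser than the solution, and matching the urea band would probably take a visibly cloudy supernatant. Free filaments are harder to exclude, although with cleared lysate and brief, gentle spins we should lose most of them over three washes. A mock run without cellulose would show any contribution.

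Next we ask what the released protein has become. Glucose might free it by taking filaments apart, and an SDS gel would look the same. However, sugars generally stabilise folded and associated proteins, and glycation is slow in the cold, so competition for the cellulose surface is more plausible. Even disassembly would only defeat our purpose if it persisted after we removed the sugar, which is unlikely.

Finally, our bands count only what came off. Both eluents could leave protein behind, so similar bands mean similar recovery, and we would need to boil the spent cellulose in SDS to see the remainder.

We can conclude that cellulose captures FilP and that 40% glucose recovers about as much as 6 M urea, giving us a practical route that avoids a denaturant and refolding. We would use glucose, dialyse into assembly buffer, and look for filaments by electron microscopy, since the gel does not itself measure assembly.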